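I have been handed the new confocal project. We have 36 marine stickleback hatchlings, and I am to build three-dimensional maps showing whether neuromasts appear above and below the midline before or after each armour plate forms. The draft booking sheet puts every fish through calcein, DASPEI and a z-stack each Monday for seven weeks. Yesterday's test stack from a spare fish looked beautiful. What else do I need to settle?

That sheet gives each fish seven DASPEI baths. Repeats reportedly make labelling unreliable, and no confocal can recover an unlabelled neuromast, so new ones could seem late. Calcein can be repeated, so I will follow eight fish weekly with calcein alone. From the rest, four fresh fish a week will get calcein, then DASPEI the next day, one imaging session and retirement. Ordering them by plate count gives my inferred sequence. The warning is unquantified and labs disagree, so I should check restained spares against stage-matched, first-time siblings across all seven weeks.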